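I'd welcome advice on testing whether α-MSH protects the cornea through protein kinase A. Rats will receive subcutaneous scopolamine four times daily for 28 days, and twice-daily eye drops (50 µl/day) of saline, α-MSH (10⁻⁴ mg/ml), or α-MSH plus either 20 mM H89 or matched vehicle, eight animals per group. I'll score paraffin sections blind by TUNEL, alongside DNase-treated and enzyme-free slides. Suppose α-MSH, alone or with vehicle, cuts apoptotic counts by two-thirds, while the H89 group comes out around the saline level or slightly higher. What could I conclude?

The obvious reading is that α-MSH protects through PKA, since H89 abolishes the benefit and its vehicle does not.

But could H89 be killing corneal cells itself? At 20 mM, that is a serious possibility. This is about a thousand times the usual 10–20 µM used on cells, and delivers roughly half a milligram a day. Even a hundredfold dilution in tears leaves 200 µM, enough to inhibit many other kinases and plausibly to be cytotoxic. Such injury, added to fully intact α-MSH protection, could give counts at or above the saline level. Neither the vehicle group nor the TUNEL control slides would distinguish this from blockade.

Check whether 20 µM was intended. Use a micromolar dose, add H89-only groups in healthy and scopolamine-treated rats, and confirm reduced phosphorylation of PKA substrates, ideally with a second inhibitor such as Rp-cAMPS.

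As designed, you could conclude that α-MSH reduces corneal apoptosis, but not that it does so through PKA.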